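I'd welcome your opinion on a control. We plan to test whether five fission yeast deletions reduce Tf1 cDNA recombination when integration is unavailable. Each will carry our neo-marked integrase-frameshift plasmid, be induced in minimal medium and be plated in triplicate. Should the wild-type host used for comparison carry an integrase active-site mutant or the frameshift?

Eliminating a protein to silence one activity can remove its other contributions as well, and Tf1 integrase does have another. It encourages recombination even without catalysis, which is why an inactive enzyme gives about 67% of wild type and a frameshift only about 45%. When host mutants make integrase, a frameshift reference is a third too low and can hide their defects.

For that to happen, however, the protein must be present on one side of the comparison and missing from the other. Your deletions all carry the frameshift, so none receives any help from integrase. An active-site reference would introduce a mismatch and make harmless deletions look defective.

Put the same frameshift plasmid in the wild-type host, count recombinants per viable cell, and express each deletion relative to that strain.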